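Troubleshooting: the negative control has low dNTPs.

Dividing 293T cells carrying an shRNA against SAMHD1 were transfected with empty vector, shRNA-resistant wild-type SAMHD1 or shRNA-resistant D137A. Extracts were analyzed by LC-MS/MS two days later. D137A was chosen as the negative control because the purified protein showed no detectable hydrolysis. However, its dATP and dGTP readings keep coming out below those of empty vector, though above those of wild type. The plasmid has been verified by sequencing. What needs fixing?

The likeliest fault is the choice of control. D137A damages an allosteric site and leaves the catalytic residues in place. Such a mutant can look dead when purified and still deplete dNTPs when overexpressed in cycling cells. Abundant protein, cellular GTP or leftover endogenous subunits might compensate for weak activation. These explanations are untested, but none would repair a broken active site.

1. Repeat the transfection with a catalytic mutant, such as D207N, as the null control, and confirm matched expression by immunoblot. This is the change that matters most.

2. Sort your constructs into catalytic and regulatory mutants. Expect D207N near empty vector, D137A between empty vector and wild type, and any T592 variants near wild type. Only pilot data can tell you how far D137A will lower your pools.

3. For each dNTP, calculate the retained depletion, R = (empty vector − mutant) / (empty vector − wild type). Zero means no depletion, and one means wild-type depletion. Estimate uncertainty across independent transfections, and compare the mutant with both controls. R is not a fraction of catalytic rate, because synthesis and consumption also set the pool.

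4. If R is above zero, titrate expression toward endogenous levels to test the role of abundance. Repeat in knockout cells to test whether residual SAMHD1 is helping.

5. Confirm that D207N gives R near zero, and check the ranking with a single-nucleotide incorporation assay. If D207N also lowers the pools, examine cell health and normalization before interpreting any mutant.

6. Assay downstream effects separately. A mutant can lose LINE-1 restriction and still hydrolyze dNTPs.

The evidence for this pattern is narrow, and results differ among labs, so establish the order in your own cells. It may not apply at endogenous expression, in nondividing cells or to other enzymes.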